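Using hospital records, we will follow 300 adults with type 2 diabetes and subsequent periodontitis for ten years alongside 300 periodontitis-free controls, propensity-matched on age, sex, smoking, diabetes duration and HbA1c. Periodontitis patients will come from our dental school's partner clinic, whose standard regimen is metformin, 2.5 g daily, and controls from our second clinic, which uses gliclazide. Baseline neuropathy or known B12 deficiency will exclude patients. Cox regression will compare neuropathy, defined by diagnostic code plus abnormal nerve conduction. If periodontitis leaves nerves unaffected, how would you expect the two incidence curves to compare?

The periodontitis curve would probably rise above the control curve even if periodontitis does nothing to nerves. I would expect similar incidence early on, with a gap opening after several years.

The reason is that the groups also differ in treatment. Metformin reduces vitamin B12 absorption, and the risk grows with dose and duration. At 2.5 g daily for a decade, low B12 might develop in roughly 10 to 30% of patients, some of whom would develop neuropathy. Gliclazide has no comparable effect. B12 deficiency can produce a distal sensory neuropathy with abnormal nerve conduction, so these cases would meet your outcome definition. The size of the excess is uncertain and depends partly on supplementation, but it could resemble the modest hazard ratio you might attribute to periodontitis.

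Your safeguards do not remove this bias. Excluding known deficiency at baseline misses deficiency that is undiagnosed or develops later, as liver stores run down. Matching on HbA1c and diabetes duration leaves the drug difference intact. Adding metformin to the Cox model will not rescue the comparison either, because drug, clinic and periodontitis status almost completely coincide.

Recruit patients with and without periodontitis from each clinic, compare them within clinic, and account for cumulative metformin dose. Collect B12 results and supplementation records where available. As designed, the study could not attribute a higher neuropathy rate to periodontitis.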